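An immunologist would naturally assume that T cells able to kill a tumour will also multiply on meeting it. Some don't, possibly because division needs stimulation that the tumour barely provides, and proliferation screens lose them.

An enzymologist might likewise expect a repaired protease to accept its family's labelling probe. A restored cathepsin B relative can digest proteins without doing so, perhaps through altered binding. Both assays set a condition that real activity needn't satisfy.

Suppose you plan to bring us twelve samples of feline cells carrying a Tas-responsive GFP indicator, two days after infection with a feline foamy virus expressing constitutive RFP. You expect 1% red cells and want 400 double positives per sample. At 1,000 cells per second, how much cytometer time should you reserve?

Your green signal also has a condition attached, so it may reveal only some infections. RFP is the counterpart of killing or digestion, while GFP, like division or labelling, needs more: the genome must express Tas. Assuming that half will do so suggests sixteen minutes in total, which could leave you well short of events.

In permissive human HT1080 indicator cells, only about 10% of cells marked by a foamy virus's constitutive reporter are green at two days. Tas-linked markers conceal the silent or defective remainder, so don't borrow their high overlap. For your virus and cells, a similar gap is only a suspicion. Bring a low-multiplicity pilot to measure the red fraction f and its green share p, then collect 400/(f × p) cells per sample. Until then, budget for 400,000 cells each, or eighty minutes plus setup and washes.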